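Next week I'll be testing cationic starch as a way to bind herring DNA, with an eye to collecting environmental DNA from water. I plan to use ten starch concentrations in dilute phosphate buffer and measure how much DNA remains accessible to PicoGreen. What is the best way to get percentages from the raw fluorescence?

First read all ten starch concentrations with PicoGreen and no DNA, alongside dye alone and stained free DNA. Some cationic copolymers dim ethidium by themselves. I can't say that your pairing will do likewise, but if it does, subtracting dye alone could undercount accessible DNA.

Weigh any starch-induced change against both the net free-DNA signal and the leftover signal you want to quote. When it is immaterial to both, subtract dye alone. When it matters to either, subtract each sample's own starch blank, divide by free DNA minus dye alone, and multiply by 100.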